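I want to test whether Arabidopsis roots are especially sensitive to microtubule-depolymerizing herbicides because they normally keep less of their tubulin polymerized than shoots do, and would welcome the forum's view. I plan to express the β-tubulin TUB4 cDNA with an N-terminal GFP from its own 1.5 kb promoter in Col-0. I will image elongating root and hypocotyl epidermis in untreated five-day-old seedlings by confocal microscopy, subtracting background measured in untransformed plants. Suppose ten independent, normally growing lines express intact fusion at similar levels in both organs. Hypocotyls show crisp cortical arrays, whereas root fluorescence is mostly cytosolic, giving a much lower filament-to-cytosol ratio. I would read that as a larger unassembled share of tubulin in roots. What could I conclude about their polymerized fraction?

Ten normally growing lines with intact fusion at similar levels make insertion effects, free GFP and unequal expression unlikely explanations, and the untransformed plants account for autofluorescence. The contrast would therefore be a reproducible property of GFP-TUB4.

The proposed reading, however, concerns all tubulin. Tagged tubulin works as a microtubule marker provided enough enters the lattice to outline it. Comparing polymerized fractions demands more, because the fusion must assemble equally well, relative to native tubulin, in both organs. Crisp hypocotyl arrays show that it incorporates there, but do not establish this for roots.

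To assemble, the fusion must fold, pair with α-tubulin and compete with native dimers. Roots and hypocotyls can differ in isotype mixture, native tubulin abundance and folding capacity, so the tag could be a greater handicap in roots. Excluded fusion would still be full length and fluorescent, and the plants would grow normally on microtubules made from their own tubulin. Roots with a high polymerized fraction could thus pass every stated check and give exactly these images.

Geometry could push the same way. Vacuolated hypocotyl cells have a very thin cortical cytoplasm, whereas younger root cells can place more cytosol within an optical section, lowering the ratio without any change in assembly.

You could conclude that GFP-TUB4 gives less filament contrast in roots, but their polymerized fraction, and its bearing on herbicide sensitivity, would remain unknown. I would base the comparison on native tubulin instead, separating soluble and polymerized pools from untransformed roots and hypocotyls in a microtubule-preserving buffer and quantifying both by immunoblot. Omit taxol, which could drive assembly during extraction, and check that the two pools add up to the total in each organ.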